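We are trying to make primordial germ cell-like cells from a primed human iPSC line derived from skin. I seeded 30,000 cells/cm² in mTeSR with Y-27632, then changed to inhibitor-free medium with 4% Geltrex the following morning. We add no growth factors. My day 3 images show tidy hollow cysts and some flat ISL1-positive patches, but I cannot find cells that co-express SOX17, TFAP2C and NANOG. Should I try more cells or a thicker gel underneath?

Change when the matrix goes on. Your overnight wait favours the epiblast-like and amniotic tissue you describe, and adjusting density or gel thickness will not rescue it.

Seed at 09:00, then at 11:00 gently substitute mTeSR containing cold-mixed 4% Geltrex plus 10 µM Y-27632. At 09:00 tomorrow, replace this with overlay lacking the inhibitor, and refresh it every day. Amnion-like cells should emerge first and induce germ cell fate nearby. Repeat your stain on day 3, looking for irregular cysts and a few percent of cells carrying all three markers.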